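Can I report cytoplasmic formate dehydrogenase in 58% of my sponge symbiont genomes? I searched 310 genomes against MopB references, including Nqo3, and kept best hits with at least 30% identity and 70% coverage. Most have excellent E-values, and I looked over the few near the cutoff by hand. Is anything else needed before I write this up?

Yes, check the strong hits too. Complex I's cofactor-less Nqo3/NuoG can match formate dehydrogenase best even with Nqo3 in your database, because one missing ligand barely affects the score. Translate full genes, preserving selenocysteine, and align every candidate with characterized members of both families. Locate the metal-ligand column from a known structure. Keep sequences with Cys or Sec there, exclude clear absences, and leave ambiguous cases unresolved. Then divide genomes with a retained hit by 310, with and without unresolved cases. Until then, 58% is only an upper bound on detected carriers.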